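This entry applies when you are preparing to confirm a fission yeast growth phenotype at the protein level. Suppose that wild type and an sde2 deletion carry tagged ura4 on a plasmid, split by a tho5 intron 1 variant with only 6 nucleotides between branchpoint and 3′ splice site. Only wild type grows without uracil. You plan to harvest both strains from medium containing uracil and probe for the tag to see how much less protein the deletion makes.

**Likely problem.** Both lanes may be faint. Very short spacing weakens this reporter, as long spacing does, and a weak reporter can give a decisive plate result with little product even in wild type. Two faint lanes do not show that the strains splice equally.

**Check.** Run both extracts beside a dilution series from wild type carrying an efficient version, spaced at 9–12 nucleotides. A clear wild-type band with a weaker mutant band means your construct is usable. Clear, equal bands mean that the growth difference needs another explanation. If both remain faint with heavier loading, change the reporter.

**Remedy.** Use a spacing of about 21 nucleotides for the immunoblot, and go straight to it if you skip the check. Transform both strains with the 6-nucleotide, efficient and 21-nucleotide versions so that you can compare them in each assay. Expect both strains to grow at 21, with clearly less protein in the deletion.

Retain the 6-nucleotide construct for the growth panel. Make the protein panel with the 21-nucleotide construct, and start RT–PCR with it as well.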